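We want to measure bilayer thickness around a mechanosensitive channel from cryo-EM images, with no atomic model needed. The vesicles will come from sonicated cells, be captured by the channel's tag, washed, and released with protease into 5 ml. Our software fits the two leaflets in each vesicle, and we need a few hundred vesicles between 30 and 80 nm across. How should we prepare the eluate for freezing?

Best answer: Your measurement rests on a faint feature seen through a layer of unfractionated solution. Anything else in that layer adds to the picture, including things too small to spot, and fitting becomes less reliable as the background grows.

Here the faint feature is the gap between leaflets, and the extra material is probably residual protein, protease and debris. I would suspect scattered thickness values and many rejected fits, which could hide a modest thinning near the channel.

Cell-derived vesicles can have poor contrast despite capture and washing. Passing them through a size-exclusion column can greatly improve both contrast and distribution, probably because small material is delayed. Most vesicles in your range should run in the void, but those near 30 nm may trail it, so check the following fractions too.

Reduce the eluate to 0.5 ml, spin it at 10,000g for 2 minutes, and apply it to a cold Superose 6 Increase 10/300 in elution buffer. Concentrate the 8.5–9 ml peak to about 30 µl and freeze without delay. The benefit for leaflet fitting is untested, so also freeze some pre-column sample at the same vesicle concentration, and see whether the void material gives tighter fits in comparable ice.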